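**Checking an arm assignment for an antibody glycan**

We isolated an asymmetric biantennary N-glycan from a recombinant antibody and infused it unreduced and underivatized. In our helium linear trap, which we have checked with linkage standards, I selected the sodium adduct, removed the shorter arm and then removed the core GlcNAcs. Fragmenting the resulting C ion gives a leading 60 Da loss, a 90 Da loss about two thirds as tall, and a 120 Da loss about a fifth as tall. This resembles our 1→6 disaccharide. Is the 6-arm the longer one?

**Best answer**

Yes. An unbranched reference becomes misleading when the final precursor is made by cutting the 3-arm off the branching mannose. That route moves the 1→6 losses of 60, 90 and 120 Da to roughly 4:6:1, which can be mistaken for 1→3 or a mixture.

You removed the core last, so the ordinary pattern of roughly 5:3.5:1 applies and your disaccharide is a suitable comparison. Your spectrum fits it and is far from the fivefold 90 Da dominance of 1→3. Report the 6-arm as longer, bearing in mind that these ratios cannot exclude a minor isomer.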